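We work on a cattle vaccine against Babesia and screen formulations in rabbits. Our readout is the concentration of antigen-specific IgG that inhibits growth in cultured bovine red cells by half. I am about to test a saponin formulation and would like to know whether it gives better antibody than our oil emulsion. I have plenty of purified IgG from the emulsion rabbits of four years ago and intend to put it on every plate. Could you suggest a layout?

An EC50 like yours arises in two stages: an animal makes a mixture of antibodies, and an assay measures how well that mixture works. Sharing plates controls only the second stage. Dividing by specific IgG adjusts for quantity, but the mixture's quality can still vary between cohorts given the same vaccine, by as much as two- or threefold. That estimate rests on little evidence and may not carry over to Babesia, although the following design lets you check.

Start with the animals. Randomize a single batch to saponin, emulsion on its original regimen, or negative control. House, immunize and bleed them together. Then quantify all samples against the same tag-free antigen, spread each group evenly over the plates, and fit one EC50 per rabbit. Judge saponin by its geometric mean ratio to the new emulsion group, with a confidence interval.

Give the old IgG its own wells, animal by animal. A departure from its earlier values suggests drift or storage damage. If it holds steady yet differs from the new emulsion group, suspect cohort or lot.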